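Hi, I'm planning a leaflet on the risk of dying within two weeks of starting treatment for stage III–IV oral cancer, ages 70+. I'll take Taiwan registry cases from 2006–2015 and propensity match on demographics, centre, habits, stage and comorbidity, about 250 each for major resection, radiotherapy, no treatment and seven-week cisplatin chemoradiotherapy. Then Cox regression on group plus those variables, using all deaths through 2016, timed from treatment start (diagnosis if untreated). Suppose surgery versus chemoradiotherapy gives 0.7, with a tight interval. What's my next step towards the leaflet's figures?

If I imagine this leaflet proving wrong despite excellent matching, I trace the error to turning 0.7 into a two-week risk. That ratio summarises up to eleven years of deaths, mostly from cancer progression months or years later. The first fortnight contributes almost nothing, and neither covariate balance nor a tight interval shows that the ratio applies there.

Would it be roughly constant anyway? I doubt it. Major resection in people over 70 concentrates risk immediately, through cardiac events, pneumonia, bleeding and airway complications. Two weeks into chemoradiotherapy, patients have received less than a third of their radiation, and the worst mucositis, dehydration and infection usually lie ahead. Surgery could therefore be better overall yet worse in that fortnight. I think that reversal is likely, so the leaflet could point patients the wrong way.

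I also wonder how the chemoradiotherapy group is defined. If membership requires completing seven weeks, its two-week mortality is zero by construction, so I need everyone who started. The untreated group's clock begins at diagnosis, and it can include people who died awaiting treatment, so its figure wouldn't represent the risk of declining treatment.

Then I count the likely events. At an illustrative risk of roughly 1–2%, 250 patients yield about two to five deaths. Even zero deaths would leave an upper 95% limit of roughly 1.2–1.5%, too imprecise for a confident ranking.

My next step would be to set aside the 0.7 and count deaths by day 14 in each group, after confirming that the dates are accurate to the day. I would report absolute risks per 100 with exact intervals, using the full eligible cohort for precision and weighting for any comparisons. I would add 30-day, 90-day and one-year figures, because two weeks captures much of surgery's danger while missing most of chemoradiotherapy's.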